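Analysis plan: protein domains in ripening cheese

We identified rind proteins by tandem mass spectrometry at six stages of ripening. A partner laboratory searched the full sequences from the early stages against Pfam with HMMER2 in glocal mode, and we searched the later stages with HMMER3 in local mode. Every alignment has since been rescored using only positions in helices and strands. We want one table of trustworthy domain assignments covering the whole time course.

We will set a separate acceptance cutoff for each program. After fold-critical rescoring, reported wrong-superfamily hits tend to look more significant under HMMER3 local. A shared cutoff of 0.1 would be too generous for both programs, and their different errors could masquerade as ripening effects.

First, we will map SCOP superfamilies to all their corresponding Pfam models. We will search their sequences against the whole library with each laboratory's settings, label hits to other models as negatives, and rescore them exactly as we did the rind proteins.

For each program, we will calculate:

FPR(t) = reported negatives with fold-critical E ≤ t / all reported negatives.

Each cutoff will be the largest t giving FPR ≤ 1%. We expect roughly 1e-6 for HMMER2 and 1e-9 for HMMER3. Those expectations rest on limited evidence, so our own curves will decide, and we will check errors and sensitivity on held-out superfamilies.

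We will publish counts alongside rates. The 1% describes reported negatives that pass, and does not estimate how much of our final table is wrong.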